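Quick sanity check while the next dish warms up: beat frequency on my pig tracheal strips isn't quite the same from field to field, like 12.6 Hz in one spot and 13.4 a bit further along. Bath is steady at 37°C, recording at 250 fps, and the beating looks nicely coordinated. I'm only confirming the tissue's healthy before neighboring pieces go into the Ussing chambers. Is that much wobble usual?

Yes, that's entirely usual. Your readings differ by only about 6%, and neighboring fields on healthy trachea often differ by 1 to 2 Hz or more. Coordinated beating at around 13 Hz is what you'd hope for in pig tissue at 37°C, and 250 fps is ample to measure it. Some of the gap may just be measurement resolution, since an FFT of a one-second clip gives frequency steps of about 1 Hz.

If you'd like a consistent health record for each trachea, this is plenty:

1. Let the dish settle at temperature for about ten minutes, since cooling slows the beat and handling can briefly speed it up.
2. Record three to five fields for about four seconds each, staying away from the cut edges.
3. Note the mean and range, and that the beating was coordinated.

Go ahead and mount the neighboring pieces, keeping them in oxygenated buffer until they go in and handling them only by the edges. Their baseline resistance and short-circuit current will tell you whether each came through mounting intact.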